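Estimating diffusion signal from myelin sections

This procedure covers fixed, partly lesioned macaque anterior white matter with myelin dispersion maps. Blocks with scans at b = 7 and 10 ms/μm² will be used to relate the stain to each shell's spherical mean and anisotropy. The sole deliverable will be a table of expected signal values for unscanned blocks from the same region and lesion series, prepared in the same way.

Use an ordinary regression on myelin dispersion. That fit causes trouble when its slopes are used to name a biophysical parameter. In this tissue it then favours an exchange of intra-axonal for extra-axonal signal, and density and dispersion from both myelin and Nissl stains are needed to recover fibre dispersion. Here the deliverable is expected signal in comparable tissue. The total association is exactly what you want, including whatever myelin dispersion conveys about the features that accompany it.

1. Register the myelin sections to the scanned blocks, and exclude tears, folds and voxels outside white matter. Each stain value must describe the same tissue as its signal.
2. Calculate myelin dispersion over voxel-sized areas with identical settings in all blocks. A calibration transfers only when its input is measured consistently.
3. Normalise the scans consistently and calculate the spherical mean and anisotropy at each b-value. These are the four quantities to be predicted.
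4. Fit y = a + b × dispersion separately for each quantity. Leave the slope unadjusted, since the contribution of correlated features helps the prediction.
5. Plot residuals against dispersion. Curvature or changing scatter shows where a straight line or a constant error estimate is inadequate.
6. Hold out whole blocks in turn and predict them from the rest. Neighbouring voxels resemble one another, so holding out scattered voxels would understate the error.
7. Confirm that the unscanned blocks fall within the calibrated dispersion range, because the line is supported only there.
8. Apply the four equations and attach the held-out error to each estimate. Head the columns "predicted signal" so that readers know what the numbers represent, and release the table.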